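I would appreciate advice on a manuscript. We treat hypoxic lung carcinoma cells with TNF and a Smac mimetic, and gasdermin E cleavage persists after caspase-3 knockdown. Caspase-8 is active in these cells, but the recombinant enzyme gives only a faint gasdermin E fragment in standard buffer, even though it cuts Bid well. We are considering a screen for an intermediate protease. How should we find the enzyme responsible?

Results like yours can arise when cleavage happens in an acidified cell but is reconstructed in neutral buffer. Caspase-8 processes gasdermin E weakly under standard conditions and markedly better at pH 6.5, and it appears able to bypass caspase-3 when cells acidify. Good Bid cleavage would not reveal this, so postpone the screen.

1. Make 25 mM MES, 25 mM HEPES, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM fresh DTT. Set portions to pH 7.4, 7.0 and 6.5 at 37 °C.
2. Incubate 2 µM gasdermin E in each, with and without 100 nM caspase-8. Compare samples from 0, 30 and 120 minutes.
3. At pH 6.5, verify that the fragment disappears with a caspase inhibitor and with D270A substrate.
4. Measure cytosolic pH during hypoxic treatment and repeat the digest at that value.
5. Deplete caspase-8 and caspase-3 in parallel cultures, since their shared Asp270 site gives identical fragments.

The acid effect has little published support and no established mechanism, so let these checks decide your claim, and report the pH with it.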